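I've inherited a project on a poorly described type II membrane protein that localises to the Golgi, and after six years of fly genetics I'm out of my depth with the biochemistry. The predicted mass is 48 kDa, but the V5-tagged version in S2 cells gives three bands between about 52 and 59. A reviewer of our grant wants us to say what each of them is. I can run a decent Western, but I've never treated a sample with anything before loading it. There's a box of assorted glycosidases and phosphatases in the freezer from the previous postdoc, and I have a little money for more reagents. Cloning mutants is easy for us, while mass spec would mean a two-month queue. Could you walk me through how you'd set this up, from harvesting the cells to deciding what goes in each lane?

Start by testing for N-glycans, the likeliest explanation. Wash five million cells and lyse on ice in 200 µL Tris-buffered saline with 1% NP-40 and EDTA-free protease inhibitors, without phosphatase inhibitors. Spin and keep the supernatant.

Run 20 µg per lane: untransfected, untreated, mock-digested, Endo H, PNGase F, lambda phosphatase, and PNGase F followed by phosphatase. Denature all digests and the mock in the supplied buffer (70 °C, ten minutes), then add 1% NP-40. Give glycosidases an hour at 37 °C. Lambda needs manganese, phosphate-free buffer (so use Tris for PNGase F) and 30 minutes at 30 °C. Check the old enzymes on RNase B and casein.

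Collapse without signal loss identifies the modification, remembering that tags add 1 to 5 kDa. Phosphatase alone can miss phosphorylation even when casein shifts, possibly because glycans hide the shift or shield the phosphate. Any pair that survives PNGase F but merges with both enzymes probably differs by phosphorylation, and phosphatase inhibitors should prevent that merging.

Confirm N-glycans with Asn-to-Gln mutants, since some insect glycans resist PNGase F. Bands surviving both enzymes suggest O-glycans or cleavage, so try tagging the other end before mass spec.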